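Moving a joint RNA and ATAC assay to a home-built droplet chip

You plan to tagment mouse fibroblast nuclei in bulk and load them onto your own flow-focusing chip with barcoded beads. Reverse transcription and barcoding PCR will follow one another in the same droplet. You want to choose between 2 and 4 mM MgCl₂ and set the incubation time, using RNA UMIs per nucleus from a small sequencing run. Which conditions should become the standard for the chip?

A winner picked on UMIs alone could be the condition with the worst chromatin data. In this chemistry, going from 2 to 4 mM MgCl₂ raises RNA yield but lowers the ATAC fraction of reads in peaks (FRiP). Longer reverse transcription does the same. The magnesium trade-off and the remedy below are established for mouse fibroblast nuclei on one droplet platform, so plan for them on your chip and confirm them there.

1. Prepare the master mix for 4 mM MgCl₂. All concentrations are final in the droplet, so allow for dilution by the other aqueous streams.
2. Before encapsulation, add 1 µM unamplifiable decoy DNA and 0.5 µM of a 3′-blocked oligonucleotide complementary to the Tn5 adapter. This is the step that matters most, as it returns FRiP to near the 2 mM level without reducing RNA yield. Either additive works alone, and the pair is at least as good.
3. Reverse-transcribe at 42°C for 90 minutes, then proceed to PCR.
4. For the first run, divide one tagmented preparation among 2 mM, plain 4 mM, and 4 mM with both additives, each in duplicate.
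5. Compare UMIs per nucleus and FRiP at equal depth against one peak set. Leave off any FRiP filter, which would remove the very nuclei you need to see.

Magnesium probably reactivates leftover Tn5 while free adapters prime unwanted amplification, although it could instead promote mispriming without fresh cutting. The recipe works in either case, and this run will not distinguish them.

If FRiP agrees across all three conditions within duplicate scatter, the additives are optional for FRiP. If it drops at 4 mM and stays down despite them, reduce magnesium or shorten reverse transcription. If it drops and they bring it back, make the full recipe your standard.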